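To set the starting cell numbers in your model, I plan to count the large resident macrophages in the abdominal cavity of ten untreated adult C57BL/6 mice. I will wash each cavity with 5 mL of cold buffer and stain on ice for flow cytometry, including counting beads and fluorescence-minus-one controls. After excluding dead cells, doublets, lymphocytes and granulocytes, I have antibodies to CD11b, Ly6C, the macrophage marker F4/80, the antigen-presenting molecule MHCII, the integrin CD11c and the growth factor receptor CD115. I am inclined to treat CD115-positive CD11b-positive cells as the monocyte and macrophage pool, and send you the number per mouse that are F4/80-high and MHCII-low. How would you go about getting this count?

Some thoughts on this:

The count depends first on CD115 staying on the cell surface, since any macrophage that loses it falls outside our parent gate. This receptor is readily shed or internalized when cells sit warm or become activated. Both processes slow sharply in the cold, however, and we are washing untreated mice with cold buffer and staining on ice. Resident macrophages express it well, and the fluorescence-minus-one control will help place the boundary, so we should lose very few there.

Next, the CD115-positive CD11b-positive pool is mixed. It includes monocytes, small macrophages and some CD11c-positive cells with dendritic cell features. That would matter if we wanted the small macrophages, which share high MHCII and low F4/80 with those dendritic cells. But we are taking the opposite corner of the plot. Monocytes can be MHCII-low, yet they lack bright F4/80, and eosinophils, which carry some F4/80, are CD115-negative and leave with the granulocytes. None of these should add appreciably to our number.

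Could we miss large macrophages because they have changed or left the fluid? During inflammation they clump and stick to the cavity lining, while incoming monocytes produce intermediate phenotypes that blur the gate. Untreated adults have no such stimulus, so we expect an abundant, distinct F4/80-high cluster. Moving the boundary slightly through the sparse region around it would barely change the total.

That leaves the conversion to cells per mouse. Some of the wash always stays behind, but the beads give us a concentration, and the 5 mL injected dwarfs the fluid already in the cavity. Ordinary scaling to the wash volume therefore gives a reasonable starting value. With ten mice, the standard error will be about a third of the standard deviation between animals, which is adequate for initializing a model.

I am confident that this gate captures the population we want. We should go ahead as planned and use the F4/80-high, MHCII-low count per mouse from the CD115-positive CD11b-positive pool.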